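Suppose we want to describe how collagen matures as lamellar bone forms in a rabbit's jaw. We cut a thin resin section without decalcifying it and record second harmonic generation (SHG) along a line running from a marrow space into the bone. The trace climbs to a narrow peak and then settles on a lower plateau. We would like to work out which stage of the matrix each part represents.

SHG arises from ordered collagen molecules, even without fibrils. Write the signal above background as I = G × T, where G is light generated and T is the fraction escaping. Deep osteoid appears already ordered, so G can be large despite sparse fibrils. Mineral may lower T in mature bone, although this is unproven. With comparable G, osteoid would then be brighter, so expect the peak to be unmineralized, fibril-poor matrix. Because intensity cannot separate G from T, identify the regions by mapping mineral on that same section and registering the images on osteocyte lacunae.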